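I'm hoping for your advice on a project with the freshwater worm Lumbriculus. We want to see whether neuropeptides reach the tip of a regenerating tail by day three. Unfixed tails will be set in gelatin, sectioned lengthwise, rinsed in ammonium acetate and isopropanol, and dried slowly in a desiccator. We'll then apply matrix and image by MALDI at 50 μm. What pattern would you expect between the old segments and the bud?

I can't predict the biology, but I can see one way to get a pattern regardless of it. You are comparing firm and soft parts of a specimen after drying both from a liquid. Evaporation probably loads a porous solid through the menisci in its pores, and the weakest parts are liable to fail first. Taking longer doesn't abolish that load.

The bud is likely to be your weakest part. If it splits or flakes away while the old segments hold, the signal will seem to stop near the amputation plane, and you will underestimate how far the peptides have advanced.

That is a suspicion for your worm, drawn from qualitative evidence in planarians. Their rinsed, unfixed sections crack in a desiccator and also under nitrogen, disrupting anatomy at your resolution. Passing them directly from isopropanol into supercritical CO₂ minimizes the cracks without erasing the neuropeptide map.

Photograph adjacent sections before rinsing, and give one the desiccator. Keep the other under isopropanol in a critical point dryer, flush with liquid CO₂ for at least 4 min, hold above 1200 psi and 31 °C for 4 min, and bleed slowly with the chamber warm. Compare cracks, peptide intensity and stray signal, and use CO₂ for the series if it preserves the bud better while retaining the peptides.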